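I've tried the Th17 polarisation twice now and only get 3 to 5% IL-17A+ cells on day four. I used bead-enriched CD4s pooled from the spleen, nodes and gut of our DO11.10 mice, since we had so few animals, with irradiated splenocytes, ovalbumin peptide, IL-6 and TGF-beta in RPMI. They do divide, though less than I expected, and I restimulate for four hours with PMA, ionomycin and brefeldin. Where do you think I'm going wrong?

Your starting population is the likeliest problem. Total CD4s, especially from gut, include Tregs and memory cells that suppress proliferation or make cytokines that block Th17 differentiation. Even untreated Rag-deficient DO11.10 mice can carry gut Tregs, though colonies differ, so stain your starting cells for Foxp3. Gut preps also bring dead cells and potentially retinoic acid-producing dendritic cells. Leave the gut out and isolate naive cells from spleen and nodes with a kit, or sort CD4+ CD25- CD62L-high CD44-low cells. One Rag-sufficient mouse usually gives a few million. Check KJ1-26 staining too, since cells without the clonotype dilute your readout.

Next, add anti-IFN-gamma and anti-IL-4 at 10 micrograms/ml each, and switch to IMDM, which supplies more aryl hydrocarbon receptor ligand precursors than RPMI. Include 10% serum and 50 micromolar 2-mercaptoethanol. I'd use IL-6 at 20 to 50 ng/ml, TGF-beta at 1 to 2 ng/ml, and IL-1beta and IL-23 at 10 ng/ml each, with no IL-2. Use fresh aliquots and titrate TGF-beta from 0.5 to 5 ng/ml, because too much slows division and favours Foxp3.

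Plate 50,000 T cells with 250,000 irradiated splenocytes per well of a round-bottom 96-well plate, with 0.3 to 1 micromolar peptide. Your restimulation timing is fine, with PMA at 50 ng/ml and ionomycin at 500 ng/ml. Read on day four or five, gating on live KJ1-26+ CD4 cells and allowing for some downregulation of both markers.

To separate the causes, run naive and total CD4s in both the old and new conditions, and co-stain for Foxp3, RORgamma-t and IFN-gamma. High Foxp3 from naive cells suggests excess TGF-beta or weak IL-6, while IFN-gamma suggests memory cells or inadequate blocking. Plenty of RORgamma-t with little IL-17 points to the medium or restimulation reagents.

Around 15 to 30% would be respectable on a BALB/c background. If you're still low, try plate-bound anti-CD3 at 2 to 5 micrograms/ml with soluble anti-CD28 at 1 to 2 micrograms/ml. Success there implicates your peptide or splenocytes.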